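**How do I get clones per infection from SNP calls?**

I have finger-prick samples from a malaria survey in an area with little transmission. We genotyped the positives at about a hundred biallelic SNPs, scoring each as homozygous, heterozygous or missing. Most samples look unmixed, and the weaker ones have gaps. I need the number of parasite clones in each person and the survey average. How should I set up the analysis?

**Best answer**

Use THE REAL McCOIL's categorical method, and choose its upper bound, maxCOI, carefully. You might expect homozygous calls to rule out high values, making a generous bound harmless. Yet at low transmission, single-clone samples with no heterozygous calls occasionally get estimates in the teens, which inflates the average. Samples with many missing or minor-allele calls are most at risk.

Set maxCOI to the highest clone count credibly supported by independent local genotyping, and keep the starting value, M0, within it. If you have no local data, report results under several caps.

Next, tabulate each sample's fractions of missing, heterozygous and homozygous minor-allele calls, and distrust high estimates with little heterozygosity. Rerun with other caps and starting values, comparing every sample, including those called single-clone. A homozygous sample that jumps is an artifact. If samples at the cap are heterozygous enough to support more clones, raise it, since too low a cap hides complex infections.

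This advice comes from simulations and the cause is unsettled, so do those reruns.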